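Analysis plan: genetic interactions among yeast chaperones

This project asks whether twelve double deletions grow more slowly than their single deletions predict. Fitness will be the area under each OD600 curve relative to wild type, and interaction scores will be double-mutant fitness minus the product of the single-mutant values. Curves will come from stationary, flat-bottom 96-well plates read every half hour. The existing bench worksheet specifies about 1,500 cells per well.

We will replace that inoculum with log-phase cells near OD600 0.01, by spectrophotometer, in 200 µL. Although 1,500 founders imply under 3% counting error, they grow as separate patches whose positions relative to the light path alter the signal. Each score combines three such noisy fitness values, so false interactions could result.

Since the required density may vary between readers, we will check several in four wells each and select the lowest yielding superimposed curves and confluent growth after one day. Plates showing discrete colonies will be repeated with more cells before scoring.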